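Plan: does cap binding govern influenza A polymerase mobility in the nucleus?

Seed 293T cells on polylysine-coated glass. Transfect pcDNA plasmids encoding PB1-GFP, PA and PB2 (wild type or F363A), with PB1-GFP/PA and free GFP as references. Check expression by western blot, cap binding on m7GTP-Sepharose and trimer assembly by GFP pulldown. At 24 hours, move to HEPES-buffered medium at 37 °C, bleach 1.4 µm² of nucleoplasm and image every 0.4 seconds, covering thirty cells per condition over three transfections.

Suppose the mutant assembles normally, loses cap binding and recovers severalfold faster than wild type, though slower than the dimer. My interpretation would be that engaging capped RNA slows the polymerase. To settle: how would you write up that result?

Your result would show that F363A changes both cap binding and mobility. Whether one causes the other depends on what else the substitution does.

Failed assembly is an unlikely explanation, given the normal pulldown and recovery slower than the dimer. The western blot addresses gross expression differences and cleaved GFP. Imaging every 0.4 seconds will probably undersample free GFP, but that should not create a severalfold difference between the trimers. Since their masses are essentially identical, altered interactions are the reasonable explanation.

The difficulty is identifying the interaction. These cells contain no viral RNA template, and promoter binding favours the polymerase conformation competent for cap snatching. Binding to m7GTP-Sepharose in a lysate therefore does not show that the wild-type trimer spends much time on capped RNA in these nuclei. The trimer also associates with host RNA polymerase II, which could slow it without any cap contact. F363 contributes to the aromatic packing of the cap pocket, and replacing it with alanine could disturb the domain or its positioning enough to weaken host interactions while leaving assembly intact. That would give every result you describe. A transcription inhibitor would not cleanly separate these explanations, since it affects both Pol II and nascent capped RNA.

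I would write: "PB2 F363A increases the nuclear mobility of the assembled polymerase, consistent with reduced binding to a slowly moving nuclear component." I am fairly confident of that, but attributing it to capped RNA carries a substantial risk of being wrong. Before doing so, repeat the FRAP with a separate cap-pocket mutant, such as E361A or F404A, validated in the same way, and probe your GFP pulldowns for serine-5-phosphorylated Pol II. A cap-defective mutant that stays slow would argue strongly against your interpretation, whereas two fast mutants that retain Pol II association would support it.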